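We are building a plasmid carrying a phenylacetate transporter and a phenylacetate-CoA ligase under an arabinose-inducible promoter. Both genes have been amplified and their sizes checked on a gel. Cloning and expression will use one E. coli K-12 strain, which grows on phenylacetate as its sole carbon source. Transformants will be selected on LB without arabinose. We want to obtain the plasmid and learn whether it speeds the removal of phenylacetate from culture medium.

We will assemble the two genes directly and screen in the ordinary way.

Pairing a transporter with a CoA-activating enzyme can prevent cloning when the host has no use for the thioester, as appears to happen with benzoyl-CoA in E. coli. Leaky expression and trace substrate in rich medium probably trap CoA, and the remedy is to include a consuming enzyme on the same plasmid. Our strain, however, grows on phenylacetate, which E. coli degrades by way of phenylacetyl-CoA. It therefore already has a route that consumes this thioester and returns CoA to the pool. There is no dead end to justify an extra gene.

The work will proceed as follows.

1. We will join the vector, transporter and ligase in one assembly and transform the strain, with a vector-only reaction to show background.
2. We will select on LB with antibiotic, check a handful of colonies by PCR, and sequence the whole plasmid from positive ones.
3. We will confirm activation by assaying phenylacetyl-CoA formation in extracts of induced cells. An empty-vector strain will show the contribution of the native ligase.
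4. We will grow independent cultures of the full construct, a ligase-only control and the empty-vector control with the same starting phenylacetate concentration, with and without arabinose. Uninoculated medium will reveal any loss unrelated to cells.
5. We will follow cell density and measure phenylacetate in the supernatant by HPLC. For each culture, the specific removal rate will be the fall in concentration divided by the area under the biomass-versus-time curve over the same interval.
6. We will report differences between strains with confidence intervals. Comparison with the empty vector answers the main question, while comparison with the ligase alone estimates what the added transporter contributes.

If assembly fails, we will start with the usual checks of fragment quality, overlaps and cell competence.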